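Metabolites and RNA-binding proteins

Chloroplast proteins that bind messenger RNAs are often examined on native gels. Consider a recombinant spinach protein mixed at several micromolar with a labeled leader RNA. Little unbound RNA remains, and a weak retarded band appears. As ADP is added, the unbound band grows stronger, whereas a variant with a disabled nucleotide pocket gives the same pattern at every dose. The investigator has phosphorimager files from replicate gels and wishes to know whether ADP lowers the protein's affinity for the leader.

Labeled RNA has three possible fates: it stays free, joins a soluble complex, or enters aggregates too large to run. A nucleotide that keeps the protein from precipitating with RNA will therefore strengthen the free band even if affinity hardly changes. The pocket variant would be unresponsive in either case, since it shows only that ADP must bind to act.

Begin with specificity. Titrate the protein against the leader and an unrelated RNA of comparable length. Loss of both, without discrete complexes, suggests aggregation.

Next comes the central task, which is to account for all the label. Use equal RNA inputs and image the entire gel, including the wells. Express free RNA (F), discrete complex (C), well signal (W) and smear (S) as fractions of the total in the RNA-only lane, and calculate:

Missing fraction = 1 − F − C − W − S

Percentages calculated within a lane always sum to 100, however much material stayed in the tube. If ADP raises F at the expense of C, release is plausible. If C stays level and the gain comes from W or the missing fraction, suspect solubilization.

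Then examine solubility itself. For both protein and variant, compare samples with and without RNA, in the presence and absence of ADP. Inspect them for turbidity and pellets. Because a clear tube may still contain aggregates, also measure how much signal remains in solution after centrifugation.

Finally, determine affinity in centrifuged samples by a solution technique such as microscale thermophoresis. Collect complete curves without nucleotide, with saturating ADP, and with a nonbinding analogue. Heavy losses during centrifugation invalidate the nominal concentrations and call for less protein or different salt or detergent. Report weaker binding only when the change expressed by Kd(ADP)/Kd(no ADP) clearly exceeds both replicate scatter and the analogue's effect.

How widely this problem affects RNA-binding proteins is uncertain, so each preparation needs checking. Unaltered affinity for one leader does not rule out regulation involving other RNAs or proteins.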